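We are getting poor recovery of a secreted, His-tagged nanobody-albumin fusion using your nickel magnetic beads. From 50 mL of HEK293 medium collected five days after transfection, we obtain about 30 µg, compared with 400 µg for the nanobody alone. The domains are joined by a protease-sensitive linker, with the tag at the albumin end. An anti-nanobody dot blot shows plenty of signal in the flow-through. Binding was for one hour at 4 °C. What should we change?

Most likely the linker is being cut in culture, leaving untagged nanobody in the flow-through. Run a reducing Western of medium, flow-through and eluate with anti-nanobody and anti-His antibodies, since a dot blot cannot distinguish fragments.

A nanobody band near 15 kDa confirms cleavage. Harvest at 48 to 72 hours, use serum-free medium, and add EDTA-free protease inhibitors at collection. If the linker has a matrix metalloproteinase (MMP) site, the cells' own MMPs may be responsible. This varies, so test marimastat in one culture, expecting only partial protection. If cleavage persists, change the linker. Your eluate may also contain tagged albumin alone, which you can remove with an affinity step against the nanobody.

If the flow-through instead contains intact fusion, around 80 kDa, dialyze into 50 mM phosphate, 300 mM NaCl, pH 8, double the beads and bind overnight. Should that fail, the tag may be obstructed, so add a spacer or use albumin affinity resin.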